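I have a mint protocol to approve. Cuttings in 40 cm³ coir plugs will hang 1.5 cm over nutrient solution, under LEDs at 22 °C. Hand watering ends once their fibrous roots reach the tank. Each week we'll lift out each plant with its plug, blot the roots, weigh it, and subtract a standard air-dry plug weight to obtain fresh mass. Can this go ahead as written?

That fixed subtraction assumes that an absorbent object dries when it isn't touching liquid. Yet many fine strands will join this one to the liquid. Wet strands draw together, and the slender gaps they enclose can raise water by centimetres.

If mint roots do this to coir, I'll be counting plug water as plant tissue. At 70% by volume, it would amount to 28 g, and a plug becoming connected would look like a growth spurt. Worse, lifting roots out of water encourages them to clump, so the weighing itself could start the process.

I know that in chrysanthemums as few as three clinging roots can keep peat above 70% across a 1–2 cm gap, while unconnected pots dry. For mint in coir it's only a suspicion, but I want it checked before approving.

I'll establish some spare plants and classify them in place as having no roots in solution, separate roots, or a continuous wet bundle. Some will also go through the weekly lifting. I'll then oven-dry the coir from each group and calculate 100 × grams lost / 40. Beforehand, I'll tease apart a few bundles, whose plugs should dry relative to the rest if roots are supplying them. If plugs stay wet or differ by class, I'll replace the standard subtraction with harvests of shoots cut at the plug surface.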